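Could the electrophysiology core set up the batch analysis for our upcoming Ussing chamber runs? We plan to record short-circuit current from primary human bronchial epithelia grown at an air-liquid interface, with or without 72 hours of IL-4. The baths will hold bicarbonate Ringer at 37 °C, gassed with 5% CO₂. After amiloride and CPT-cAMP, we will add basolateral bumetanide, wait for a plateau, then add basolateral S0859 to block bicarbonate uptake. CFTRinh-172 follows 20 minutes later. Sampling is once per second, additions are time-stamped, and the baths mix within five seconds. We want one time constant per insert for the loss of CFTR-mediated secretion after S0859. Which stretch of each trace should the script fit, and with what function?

By the time S0859 goes in, amiloride has removed sodium absorption and bumetanide has removed much of the chloride loading. The remaining current should depend substantially on bicarbonate, and blocking its uptake should produce a decline toward a new level. The obvious script would fit one exponential from the time stamp onward, provided that everything in that stretch reflects the decline.

Mixing takes only five seconds, and sampling is ample for a response lasting minutes. Bumetanide has reached its plateau, CPT-cAMP remains in the bath, and continuous gassing holds the bath pH steady. None of these calls for an extra term. CFTRinh-172 starts a separate inhibition, so it must end the window. Its final level should not fix the asymptote, because some CFTR current will probably survive S0859.

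The beginning needs more thought. S0859 is a lipophilic, imperfectly selective compound that arrives in solvent and must cross the filter. Blocking bicarbonate transport can change membrane voltage and cell pH, and the addition may also disturb calcium. Meanwhile, IL-4 does more than increase bicarbonate transport, since it strongly raises the calcium-activated chloride conductance. A brief rise or shoulder in current is therefore a real risk, especially in treated inserts. Fitting through it would lengthen their time constants and could masquerade as an IL-4 effect on CFTR.

A fixed five-second exclusion would not remove such a cellular transient, and a second exponential would make the single number you want unstable. The trace itself should set the start.

Have the script use a lightly smoothed trace to find the maximum within five minutes after S0859, then start at the steepest sustained fall following it. Fit the raw data from there to the last sample before CFTRinh-172 with a single exponential plus a free constant. Inspect the overlaid fits, rejecting those with systematic misfit or no approach to a plateau. I am fairly confident in this window, which costs little if no transient appears, and less sure that every insert will decay exponentially.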